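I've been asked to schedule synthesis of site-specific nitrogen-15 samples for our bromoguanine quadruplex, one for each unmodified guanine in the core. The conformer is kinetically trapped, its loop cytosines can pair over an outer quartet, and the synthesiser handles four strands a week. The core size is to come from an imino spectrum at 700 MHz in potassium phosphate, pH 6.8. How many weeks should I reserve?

My whole calendar rests on one count, and some of the nuclei in it lie under a titratable group. If a group like that hops between states at a rate comparable to the frequency difference it causes, its neighbours can broaden out of sight while remaining perfectly in place.

For us that means the cytosine pairs and the quartet below them. At pH 6.8 this fold hides those four iminos, probably through protonation exchange. I'd read four quartets as three, order too few strands, and omit the very labels I most need, since those four signals overlap even when visible.

Could I just run it cold? Even −10 °C doesn't bring these loops into slow exchange, so I won't rely on that.

I'll book a titration first: one folded sample, 25 °C, seven points from pH 4.5 to 9.4, including 5.0 and 5.8, with no reannealing. Provided the aromatic signals show steady conformer ratios, I'll count by area at the fullest point, probably below pH 6, and reserve synthesis weeks from that number.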